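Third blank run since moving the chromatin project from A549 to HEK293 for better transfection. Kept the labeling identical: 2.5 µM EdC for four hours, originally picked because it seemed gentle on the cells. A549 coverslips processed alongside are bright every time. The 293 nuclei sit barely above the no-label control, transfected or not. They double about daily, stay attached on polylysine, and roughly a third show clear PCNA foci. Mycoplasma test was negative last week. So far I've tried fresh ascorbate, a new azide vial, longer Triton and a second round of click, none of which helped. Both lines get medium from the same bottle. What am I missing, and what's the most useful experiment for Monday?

My best bet is that your 293s aren't activating EdC efficiently. It labels A549 well but can fail in HEK293, and no click optimization will reveal a label that was never incorporated. EdC needs phosphorylation and largely enters DNA after deamination to EdU, so selective kinases or low cytidine deaminase could be responsible, though the cause is unsettled. Your bright A549s and PCNA foci already argue against failed chemistry or absent replication.

On Monday, give both lines no label, 2.5 µM EdC or 2.5 µM EdU for four hours, plus 10 µM EdU for 30 minutes as a positive control. Stain with one click mix.

- If EdU works in the 293s and EdC doesn't, switch to EdU and titrate down to the lowest useful dose.
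- If only 10 µM EdU works, suspect limited uptake or competition from nucleotide pools, and use the higher dose with a shorter pulse.
- If both labels fail only in the 293s, suspect nucleoside transport or thymidine kinase, and try an independent stock. Alternatively, use 50 µM 5-vinyl-2′-deoxyuridine (VdU), which 293s incorporate. Detect it after fixation with acridine orange-6-methyl-tetrazine, since ordinary tetrazine dyes may give no signal.

EdC's apparent gentleness largely reflects lower incorporation, so you probably lose little by using low-dose EdU. If you chase into the next cell cycle, check growth and γH2AX.

Should you need to keep EdC, try cotransfecting a cytidine deaminase (CDA) plasmid. Rescue in transfected cells would point to deamination as the limiting step. Identify them by antibody, since the copper can quench GFP.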